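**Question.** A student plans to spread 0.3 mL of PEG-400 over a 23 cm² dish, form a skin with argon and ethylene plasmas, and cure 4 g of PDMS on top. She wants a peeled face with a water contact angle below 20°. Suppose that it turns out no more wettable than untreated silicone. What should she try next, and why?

**Model answer.** Although the treatment acts on a liquid's surface, its product must then carry weight. What lies underneath therefore matters: a buckled membrane probably survives by standing on the vessel floor, and collapses when that is out of reach.

Her volume gives about 130 μm of PEG, while the skin's folds descend only 20–50 μm. At that depth the skin is incomplete and the cast face is essentially bare PDMS. Blaming the plasma would waste runs.

She should keep the plasma settings and reduce the depth to 20–30 μm. She should weigh a plasma-activated dish, flood it with about 2.3 g of PEG, and drain it under vacuum for an hour, opening downward at about 35°. She should adjust that time until reweighing shows about 50–78 mg, then apply the plasma and cast only on a matte, closed skin.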